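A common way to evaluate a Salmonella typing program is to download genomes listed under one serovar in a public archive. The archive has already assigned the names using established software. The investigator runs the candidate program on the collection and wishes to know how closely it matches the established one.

Run the established software yourself on every genome before scoring the candidate. An archived result may not reproduce locally, even under the same program name. If a few calls in every hundred change, that can account for most of the candidate's apparent mistakes. Evidence for the size of this effect is narrow and its cause is unknown, so measure it in your collection.

Keep archived, local and candidate calls separately. For each pair, calculate agreement as matching calls divided by isolates compared. Set aside probable mixtures, and group conflicts by alternative serovar and differing antigen, watching for one dominant direction.

For each group, build a tree of the relevant locus: fliC or fljB for flagellar antigens, or rfb for O antigens. Include references and undisputed isolates. Also cluster core genome MLST (cgMLST) profiles and gene content. Avoid deciding by the cgMLST serovar label, which names the nearest reference and can overlook an antigenic difference.

Change an archived name when local calls, tree and clusters all contradict it. Without laboratory confirmation, describe the final score as concordance.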